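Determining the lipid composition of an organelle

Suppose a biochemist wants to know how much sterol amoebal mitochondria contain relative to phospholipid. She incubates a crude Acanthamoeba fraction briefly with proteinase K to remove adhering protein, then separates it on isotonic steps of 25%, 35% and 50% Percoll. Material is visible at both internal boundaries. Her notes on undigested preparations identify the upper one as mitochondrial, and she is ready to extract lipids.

The ratio depends on identifying the band afresh. Although proteolysis removes little mass, it can move intact mitochondria down to 35%/50%, probably by severing links to low-density foreign membranes. Extracting the upper band could therefore credit mitochondria with another organelle's sterols.

She should run an undigested portion alongside, sample both boundaries, and compare mitochondrial and contaminant markers. After verifying membrane integrity by electron microscopy, she should divide moles of sterol by moles of phospholipid in the mitochondria-rich fraction. These checks matter because evidence for the shift is confined to a single strain.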